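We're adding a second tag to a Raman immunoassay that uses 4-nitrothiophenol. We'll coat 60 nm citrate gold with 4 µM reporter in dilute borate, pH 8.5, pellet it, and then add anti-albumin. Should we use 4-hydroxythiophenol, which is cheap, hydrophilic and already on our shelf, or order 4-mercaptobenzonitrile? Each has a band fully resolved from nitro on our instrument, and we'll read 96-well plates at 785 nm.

Best answer: Spectral overlap is the usual worry in a duplex, but you have a resolved band either way.

Think instead about what each label removes when it binds. Your particles owe their dispersion to an adsorbed layer of charge, and the label competes for the same surface. In such systems, two equally readable labels can leave very different barriers against sticking.

Both of your thiols will dislodge citrate, so the question is which leaves the gold sufficiently negative to reach the antibody step. Under your conditions, the hydroxy compound rapidly precipitates the whole batch. Using the bottle on the shelf would cost you the gold and leave no albumin tag.

You couldn't guess that from water affinity. Stability in this series correlates with the Hammett constant σp, and the polar electron donors, hydroxy (−0.37), methoxy and amino, are the ones that fail. Electron-withdrawing substituents conserve the charge, probably by lowering the thiol's pKa so that more binds as thiolate. Screen for strongly positive σp first and for spectrum second.

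So order the nitrile, which has σp 0.66 and a band at 2225 cm⁻¹. Add 2 µL of a 2 mM acetonitrile stock per millilitre of buffered colloid, vortex, and rotate for five minutes. Spin for ten minutes and resuspend in 2 mM borate. Judge it at that point, looking for a red colour and the same absorbance near 539 nm as uncoated gold handled alike.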